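The film of liquid over lung cells grown in air can be several times deeper in one cell line than in another. Nanoparticles landing on the deeper film are more diluted and have a longer journey. This possibly delays their crossing, making the cells themselves appear sluggish at transport.

A wheat leaf, meanwhile, has only one water content, yet an infrared index can rate its lower face wetter than its upper face. Tissue structure or composition probably contributes to the signal. Both measurements are named for one property while apparently answering to another as well.

Worked case.

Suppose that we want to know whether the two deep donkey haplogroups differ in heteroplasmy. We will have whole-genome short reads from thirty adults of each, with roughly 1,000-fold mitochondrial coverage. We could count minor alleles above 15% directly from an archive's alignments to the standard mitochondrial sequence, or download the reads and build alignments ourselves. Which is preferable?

A single yardstick lies closer to one group than to the other. Wherever an unintended difference adds to a measurement, the group with more of it seems richer in the thing being sought. Here the mixed-site count stands where crossing time and the water index stood, and divergence from the reference replaces film depth and leaf structure. The direction is a fact about mapping: the distant haplogroup scores higher, inviting a false claim about its mitochondria. Possibly its genuine reads are lost in divergent stretches, leaving a larger share from nuclear copies, but this is untested.

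Building our own alignments is preferable, because cross-lineage mapping can substantially inflate counts even at this depth and threshold, and with mapping quality above 30. Assign haplogroups from a coding-region tree. Select a complete reference near the root of each, avoiding gaps and nonsense variants, and map all sixty animals to each identically to measure the bias. Then count sites, screen samples and compare haplogroups on the matched alignments alone.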